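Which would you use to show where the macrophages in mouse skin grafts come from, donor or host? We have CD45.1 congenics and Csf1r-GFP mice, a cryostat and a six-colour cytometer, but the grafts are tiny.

I'd use the Csf1r-GFP mice and the cryostat. Tiny grafts lose many of their macrophages during digestion, and any attached host skin contaminates a flow sample, whereas sections show which cells are actually inside the graft.

Put non-fluorescent skin on GFP hosts to show incoming cells, and do the reverse to follow surviving donor cells. Check that the backgrounds match, and remember that GFP itself can provoke rejection of skin. I'd start with three or four mice per direction at about days 7, 14 and 28.

Take each graft with its bed and a rim of host skin. Fix in 4% paraformaldehyde for two to four hours at 4 °C before freezing, because GFP leaks out of unfixed sections. Leave it in 30% sucrose overnight, embed in OCT and cut at about 10 µm. Stain for F4/80 or CD68 in far red, where skin autofluorescence is lower, and add DAPI. You need that co-stain because neutrophils and some dendritic cells also carry the reporter. An anti-GFP antibody will rescue a weak signal.

In infected skin, Ly6G+ cells can pass for macrophages by GFP, F4/80, CD68 and nuclear shape. Grafts may differ, so co-stain a section at each time point for Ly6G (clone 1A8). If positive cells are common, exclude them throughout to avoid inflating the host share.

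Count the GFP-positive fraction of macrophages in several well-spaced sections per graft, scoring the epidermis separately because donor Langerhans cells can persist. Include ungrafted GFP and wild-type skin to establish detection efficiency and background.

Flow with the congenics is better if you need to separate monocytes from macrophage subsets, or want long-term grafts without GFP. It also identifies both origins positively. Graft CD45.2 skin onto CD45.1 hosts, trim away the margins and pool two or three grafts if necessary. Your six colours would be viability plus Ly6G in one dump channel, CD45.1, CD45.2, CD11b, CD64 and Ly6C. Try digesting a graft-sized piece of normal skin first to see whether the yield makes it worthwhile.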